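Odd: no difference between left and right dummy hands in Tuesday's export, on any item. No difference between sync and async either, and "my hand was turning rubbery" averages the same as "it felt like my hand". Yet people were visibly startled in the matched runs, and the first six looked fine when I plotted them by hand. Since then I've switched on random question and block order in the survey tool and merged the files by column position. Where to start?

Start with the merge. With question and block order randomised, the same column position may now hold different items or conditions in different files. Averaging those would flatten everything, including your rubbery control item, and explains why the first six looked fine.

Keep the raw files untouched, then trace one participant from after the change, comparing their individual response in the survey tool with their merged row. Check in this order:

- If values sit under the wrong items, re-export with question IDs and display order, then join by ID. Many tools export in a fixed order regardless of display, so compare the headers.
- If items match but conditions do not, your labels probably assume the old block order. Rebuild them from the display order and run sheet, checking that the survey block matched the stroking actually delivered.
- If both match, check the analysis script for positional indexing, reshaping errors or mangled response codes.

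Run the first six through the pipeline alone as well. It should reproduce your hand plots, and if the effect fades only as later participants are added, you have located the break.

The data are probably recoverable, but exclude any blocks whose condition cannot be established from records rather than guessing from ratings. Before the next participant, submit a dummy run with distinctive answers and confirm that they survive the merge.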